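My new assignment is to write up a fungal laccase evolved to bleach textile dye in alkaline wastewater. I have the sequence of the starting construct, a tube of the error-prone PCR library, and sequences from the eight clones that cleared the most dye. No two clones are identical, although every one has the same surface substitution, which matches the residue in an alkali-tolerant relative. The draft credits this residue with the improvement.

That claim has to wait, because nobody has looked at ordinary library members. Eight distinct clones can descend from one rare template molecule that prospered in PCR or cloning. Neither a clean construct sequence nor the match to a relative excludes this. I will transform some of the stored library and sequence about four colonies chosen without any dye assay. Finding the substitution there would suggest simple inheritance and turn my attention to the winners' differences. If it is missing, I will read more colonies before claiming enrichment, then test it alone.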